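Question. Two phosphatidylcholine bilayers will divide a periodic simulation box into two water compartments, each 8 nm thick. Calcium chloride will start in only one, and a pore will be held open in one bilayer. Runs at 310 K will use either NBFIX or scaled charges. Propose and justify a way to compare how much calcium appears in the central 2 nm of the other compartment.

Model answer. Ions wrapping around the periodic box are the obvious worry, but the second bilayer blocks that route.

Entry is being judged from location, which exaggerates it whenever adjacent material cannot be told from material inside. Selenite stuck to algal surfaces, for example, is counted as internal when whole cells are extracted. Among phosphatidylcholine headgroups, hydrated and coordinated calcium likewise share a depth, so profiles can hide NBFIX's much weaker binding. Measuring that requires counting contacts within 0.325 nm of phosphate or carbonyl oxygens.

Here the necessary overlap is absent. The target region lies about 3 nm from either membrane, so depth alone separates arrivals from ions on the headgroups or in the pore.

Use ordinary calcium density profiles along the membrane normal. Calculate them in successive time windows, integrate over the central 2 nm, and compare the two models' time courses.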